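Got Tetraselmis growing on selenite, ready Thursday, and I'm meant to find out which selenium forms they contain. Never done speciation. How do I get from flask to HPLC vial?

I'd wash and freeze-dry the cells, then make a water extract for free selenium species and a protease digest for protein-bound selenomethionine. This assumes HPLC-ICP-MS detection.

- Pellet enough culture for about 100 mg dry weight at 3,000 g for five minutes, saving some medium. Wash three times with cold 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5. Phosphate helps remove surface selenite, which would otherwise look intracellular. Finish with a quick 0.5 M ammonium formate rinse, which removes salt without osmotic shock.
- Freeze-dry, grind and store at −80 °C.
- For the water extract, probe-sonicate 25 mg in 3 mL water on ice for three minutes in pulses. Check breakage under a microscope, and bead-beat if needed.
- For the digest, disrupt another 25 mg in 3 mL of 30 mM Tris-HCl, pH 7.5. Add 10 mg protease XIV and shake overnight at 37 °C.
- Spin both at 10,000 g for ten minutes and filter at 0.22 µm into vials. Run that day or freeze, since selenomethionine oxidises.

Digest another portion in nitric acid and peroxide for total selenium, and measure extract totals to establish recovery. If it's low, repeat with fresh protease. Include an enzyme blank, a selenomethionine spike and ideally SELM-1 reference yeast. Selenocysteine needs reduction and iodoacetamide alkylation before digestion.

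Algae differ, so give a spare pellet a fourth phosphate wash and check that its extract's selenite and organic peaks hold steady.

On Thursday you only need to get washed pellets into the freezer, so there's time to agree buffers and standards with the instrument operator.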